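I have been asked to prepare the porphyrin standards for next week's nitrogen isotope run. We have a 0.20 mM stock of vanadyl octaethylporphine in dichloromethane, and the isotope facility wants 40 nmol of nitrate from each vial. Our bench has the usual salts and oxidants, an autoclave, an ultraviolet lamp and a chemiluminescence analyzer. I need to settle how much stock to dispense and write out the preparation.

The volume depends on the yield I expect. A water-insoluble film looks hard to digest, and low yields reported for persulfate alone might suggest irradiating it or loading extra. But strongly alkaline persulfate converts nearly all of this compound's nitrogen without irradiation. The poor yields probably reflect too little base, although the mechanism is unproven. Decomposing 0.05 M persulfate consumes about 0.1 M hydroxide, so I want plenty in reserve.

1. I will dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of sodium hydroxide per 100 mL, giving 0.05 M and 0.5 M.

2. I will size for complete conversion. With four nitrogens per molecule, I need 10 nmol of pigment, or 50 µL. Allowing for a 10% yield would give ten times too much nitrate.

3. I will dry the aliquots completely in combusted vials, add 1 mL of reagent, cap tightly and autoclave, starting with 55 minutes at 120°C.

4. I will carry blanks through everything and keep solvent volumes small, since solvent can supply most of the blank.

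5. I will measure nitrate by chemiluminescence and calculate yield as (nitrate − blank)/(4 × pigment), all in moles. If it is low, I will check alkalinity first.

6. I will give a few splits six hours of ultraviolet light in dichloromethane before drying, because the evidence for skipping this is limited to pure standards in one laboratory. If yields and δ15N match the unirradiated splits, I can drop the lamp.

7. I will compare δ15N from the denitrifier method with an elemental analyzer value for the solid, aiming for agreement within 0.4‰.

If natural extracts, other metal complexes or much heavier organic loads come later, I will irradiate them until their own splits show it is unnecessary.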